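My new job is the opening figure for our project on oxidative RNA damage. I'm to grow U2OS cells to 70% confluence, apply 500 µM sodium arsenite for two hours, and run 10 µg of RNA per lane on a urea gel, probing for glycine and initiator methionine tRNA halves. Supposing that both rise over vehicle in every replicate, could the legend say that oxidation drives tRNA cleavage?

That legend names a mechanism, yet the only thing I'd vary is the presence of a compound. Reactive compounds have many targets, and their best-known effect needn't be the one behind a given response. To assign the cause, I have to block that effect and see the response go.

Here the reputation is arsenite's, as an oxidative stressor. It frees RNases from their inhibitor RNH1, but both that release and the resulting cleavage can carry on in the antioxidant N-acetylcysteine (NAC). This doesn't exclude every redox route, but my legend would overclaim. All I could write is that arsenite induces halves.

There's also a second influence on yield: oxidation inhibits RTCB, a ligase that probably closes the nicks again. Arsenite doesn't detectably touch it, while hydrogen peroxide inhibits it without releasing the RNases. Menadione does both, and NAC abolishes both.

So I'll build the figure on 100 µM menadione for two hours, with lanes for vehicle, 5 mM NAC, and menadione plus NAC. Not every lab sees this pattern, so I'll keep arsenite, with and without NAC, to test it in our stock. I'll reprobe for precursor tRNA-Tyr fragments, the sign of inhibited RTCB, which should appear with menadione. Since NAC might simply be reacting with the drug, I'll put oxidation in the legend only once a non-thiol antioxidant suppresses the halves too.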